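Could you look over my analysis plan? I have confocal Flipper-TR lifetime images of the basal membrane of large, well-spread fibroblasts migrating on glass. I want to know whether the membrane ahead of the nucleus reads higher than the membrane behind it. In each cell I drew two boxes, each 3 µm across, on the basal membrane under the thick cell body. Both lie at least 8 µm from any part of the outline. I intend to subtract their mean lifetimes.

Go ahead with the subtraction. Box comparisons on glass mislead when one box includes the outer 1–2 µm of the cell. That rim reads high even without protrusion, probably because the optical section catches unadhered membrane, which reads about 0.25 ns above adhered membrane. Your boxes are at least 8 µm inside, under the thick cell body, so neither contains it. Calculate the forward box's mean minus the rearward box's mean for each cell, then report the average difference with a confidence interval, treating cells rather than pixels as your observations.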